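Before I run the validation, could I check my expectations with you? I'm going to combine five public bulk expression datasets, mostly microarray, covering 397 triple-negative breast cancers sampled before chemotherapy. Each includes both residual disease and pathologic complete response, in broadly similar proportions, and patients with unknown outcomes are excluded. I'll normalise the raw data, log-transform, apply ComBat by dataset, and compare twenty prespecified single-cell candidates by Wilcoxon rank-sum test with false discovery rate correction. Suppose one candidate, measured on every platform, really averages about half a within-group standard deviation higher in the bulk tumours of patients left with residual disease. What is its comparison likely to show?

I start with what the measurement reflects: transcript abundance across the whole biopsy, plus platform and laboratory effects. Could study differences imitate a response association? They would need to track outcome, but each dataset contains both outcomes in similar proportions. An unassociated gene should therefore show little pooled difference, and ComBat should remove study shifts while largely preserving a real one.

Could leftover technical noise hide the signal? It would need to inflate the standard deviation by roughly half to bring detection down to even odds, which seems unlikely after adjustment for a gene measured on every platform. Stromal or immune content could affect which cells explain the signal, but the stated difference already exists in bulk tissue.

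Assuming roughly 130 complete responders and 267 patients with residual disease, I get a standard error of about 0.11 standard deviations. That gives a Wilcoxon z near 4.5, against about 3.0 needed if this is the only true hit among twenty at a 5% false discovery rate.

I therefore expect significantly higher expression in residual disease after correction, with roughly 90–95% power. The distributions will still overlap considerably, with an area under the ROC curve near 0.64.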